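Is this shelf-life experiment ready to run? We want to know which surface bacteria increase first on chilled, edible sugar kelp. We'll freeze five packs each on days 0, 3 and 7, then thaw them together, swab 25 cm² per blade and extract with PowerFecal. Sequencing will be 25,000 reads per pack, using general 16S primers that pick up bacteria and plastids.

Best answer. Look at what else your collection step collects. When a test responds to both a coating and the tissue beneath it, scuffing that tissue probably adds unwanted signal, which matters most when the coating is thin. Your swab damages kelp cells, and your primers read their chloroplasts. Day 0 packs, likely to have the fewest bacteria, could lose the most useful reads. You might decide that a spoilage organism appeared late when it was there from packing.

I'd change the preparation before starting. Frozen kelp can give fewer chloroplast reads when washed than when swabbed. Put about 3 g in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover, and shake for two hours at 25 °C. Discard the debris after 15 minutes at 300 × g, and spin the liquid for 10 minutes at 10,000 × g to collect bacteria.

Bead-beating kits such as PowerFecal tend to bring along more chloroplast DNA. Try QIAamp Fast DNA Stool, whose tiny yield matters less with kelp than getting rid of inhibitors. Ageing tissue may behave differently, so first check chloroplast fractions on triplicates from days 0 and 7, with reagent blanks.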